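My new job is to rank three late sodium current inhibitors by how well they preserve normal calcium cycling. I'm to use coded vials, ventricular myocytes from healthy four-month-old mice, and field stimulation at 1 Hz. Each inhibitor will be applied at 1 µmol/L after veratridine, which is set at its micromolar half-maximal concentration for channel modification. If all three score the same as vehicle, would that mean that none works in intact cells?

The design takes the midpoint of a molecular response to be the midpoint of everything downstream. That fails whenever there is gain between the two. The final response can hit its ceiling while the first step has barely begun, and partial inhibition then becomes invisible.

Where would gain come from here? Probably from the pacing itself: sixty times a minute, modified channels prolong depolarisation and let in sodium, and the exchanger leaves more calcium behind. With half the channels modified, I'd expect wrecked cells in every group. A tie with vehicle would say nothing about the inhibitors, and we might discard three useful compounds.

I couldn't calculate the right dose from that argument, but paced adult mouse ventricular cells can develop extra transients within minutes at about 20 nmol/L. Higher doses overload them irreversibly, and channel potency can mislead by a factor of a hundred or more. There's no proper dose-response curve behind that number, so I'll start there and tune it by counting unpaced peaks, looking for steady events without hypercontracture. Before opening the coded vials, I'll try 10 µmol/L ranolazine, which should lower the count. Then I'll rank the inhibitors within cells, as one minus the ratio of the mean count with inhibitor to that with veratridine alone.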